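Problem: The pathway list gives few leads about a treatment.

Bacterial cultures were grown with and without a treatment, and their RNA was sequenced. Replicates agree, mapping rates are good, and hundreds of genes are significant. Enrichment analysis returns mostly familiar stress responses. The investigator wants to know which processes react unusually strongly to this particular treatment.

Ranking by log2 fold change (LFC) is standard, but it favors habitually variable genes and buries constrained ones. Estimate this variability, called transcriptional plasticity (TP), from hundreds of diverse same-species samples, as each gene's standard deviation of log expression corrected for its mean. Among significant genes, fit log10|LFC| against log10(TP) by LOESS, separately for each direction. Rerun enrichment on sign(LFC) × (10^e + 10^m), where e is the residual and m is that direction's mean fitted value. Confirm that score magnitude no longer tracks TP, and verify new hits independently.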